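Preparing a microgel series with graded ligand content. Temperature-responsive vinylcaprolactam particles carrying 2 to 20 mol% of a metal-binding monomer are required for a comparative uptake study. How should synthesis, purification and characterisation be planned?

Use one precipitation polymerisation recipe for 0, 2, 5, 10, 15 and 20 mol% ligand, holding total monomer and crosslinker constant. Make the 20% batch first, since it is likeliest to coagulate or lose its temperature response. Check its composition and compare sizes at 20 and 50 °C, as even uniform particles may contain little vinylcaprolactam.

- Start with 1.5 wt% monomer in 100 mL water, 2 to 3 mol% methylenebisacrylamide and 1 mol% water-soluble azo initiator, under nitrogen at 70 °C for six hours. Keep the pH near neutral, because vinylcaprolactam hydrolyses in acid.
- For hydrophobic ligands, prefer a methacrylate with a long spacer. Short-spacer pyrazole methacrylamides can exclude vinylcaprolactam when everything goes in together, and similar ligands might too.
- Feed acrylic or methacrylic ligands over 30 to 60 minutes, starting about three minutes after initiation, as they otherwise concentrate in the core. Their content may still exceed the feed.
- Dialyse for five to seven days, until conductivity is steady, or use three to five centrifugation cycles, which remove free polymer better. Store wet and measure solids content.
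- Determine actual ligand content by titration, UV absorbance or a distinctive element, since NMR can undercount rigid regions.
- Measure DLS from 15 to 55 °C and zeta potential in the uptake medium, and check morphology by microscopy.

If the ligand inhibits polymerisation or sizes or compositions diverge badly, functionalise portions of one glycidyl methacrylate parent batch instead, which keeps the network comparable.

Make one middle composition in triplicate to establish batch scatter. Report uptake per gram and per mole of measured ligand, below and above the transition, and include particle-free blanks, because metal precipitation and filter losses both look like binding.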